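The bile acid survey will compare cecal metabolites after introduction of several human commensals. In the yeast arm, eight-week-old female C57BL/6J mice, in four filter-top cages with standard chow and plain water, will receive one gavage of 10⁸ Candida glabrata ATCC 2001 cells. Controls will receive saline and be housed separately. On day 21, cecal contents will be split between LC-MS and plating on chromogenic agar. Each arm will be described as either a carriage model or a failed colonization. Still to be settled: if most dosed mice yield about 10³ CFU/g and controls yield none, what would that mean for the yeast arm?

Adult mice with an intact microbiota generally resist Candida, and plain water provides no antibiotic help, so low counts or clearance are expected, and laboratories disagree on whether this yeast lasts three weeks in such mice. A yield of 10³ CFU/g is far below the burdens typical of antibiotic-treated animals, but that comparison does not define failure. Gut transit takes hours, and an inoculum simply passing through would be gone long before day 21.

Misidentification is one alternative, since the pink to mauve colonies of C. glabrata on chromogenic agar are not unique, and chow can introduce other yeasts. Controls eating the same chow yield nothing, however, which makes a dietary or resident organism unlikely. Counting error is another, because this density may give only a handful of colonies per plate. That makes individual estimates rough, but cannot explain recovery from most dosed animals and no controls.

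The gavage also inoculates the cage. Much of the dose will be shed into bedding, where yeast can survive and be swallowed again during grooming or coprophagy. Maintaining 10³ CFU/g would take only a tiny fraction of the original 10⁸ cells, so bedding left for the whole study could mimic persistence. Ordinary complete cage changes remove most of that reservoir each time, leaving it a modest risk by three weeks. Continued exchange of freshly shed yeast among cagemates is a normal part of carriage in group-housed mice, and the label does not require proof of mucosal attachment. Nor does it require a metabolic effect, although so few cells may leave bile acids unchanged, and any shift could reflect the initial exposure.

On the stated result, the yeast arm will be described as a carriage model, specified as low-level carriage at day 21, with counts and the proportion positive given by cage. The single precaution is that routine cage changes be complete, with no transfer of old bedding or nesting material. Confidence in this reading is reasonably high, and neither antibiotics nor repeat dosing is warranted.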